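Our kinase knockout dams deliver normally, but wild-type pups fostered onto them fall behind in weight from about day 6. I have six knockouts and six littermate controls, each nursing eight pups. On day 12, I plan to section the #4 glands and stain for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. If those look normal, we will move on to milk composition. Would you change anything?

Make thoracic #3 a primary sample alongside #4. It can involute while the same dam's #4 shows normal markers, so your plan could dismiss the real cause. How often this happens is unknown.

Inspect all five pairs and note which teats are suckled. Collect both positions from every dam, including shrunken glands, and keep them separate. Run your full panel and count alveoli in each, comparing genotypes within position. Alveolar loss with raised pSTAT3, increased cell death and reduced pSTAT5 at either site indicates involution. If both are normal, turn to the milk.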